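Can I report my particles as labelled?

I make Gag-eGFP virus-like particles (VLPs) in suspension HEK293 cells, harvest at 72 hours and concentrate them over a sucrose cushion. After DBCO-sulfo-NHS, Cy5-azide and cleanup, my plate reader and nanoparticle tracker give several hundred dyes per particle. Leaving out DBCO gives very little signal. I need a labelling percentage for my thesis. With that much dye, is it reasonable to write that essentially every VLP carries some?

Best answer: No, because your cushion also collects extracellular vesicles (EVs), which can be far more reactive than VLPs from the same cells. An average like yours is compatible with only around 5% of VLPs being detectably labelled. Your blank cannot reveal this, since EV labelling also requires DBCO.

Count VLPs by eGFP tracking and all particles by scattering, giving the EV fraction f = 1 − VLPs/total. Call your blank-subtracted average M.

The crucial control is a mock transfection, grown and harvested identically. Label its EVs at the EV concentration in your sample, under identical conditions, and measure their dyes per particle, E. Dyes per VLP are then (M − fE)/(1 − f), assuming that mock EVs behave like yours. Propagate replicate errors, because the answer may be indistinguishable from zero.

For your percentage, image both colours and divide double positives by all eGFP-positive spots. Peaks more than about 200 nm apart are separate objects. State your detection limit and compare brightness too, since VLPs that look negative by confocal microscopy may still hold tens of dyes.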